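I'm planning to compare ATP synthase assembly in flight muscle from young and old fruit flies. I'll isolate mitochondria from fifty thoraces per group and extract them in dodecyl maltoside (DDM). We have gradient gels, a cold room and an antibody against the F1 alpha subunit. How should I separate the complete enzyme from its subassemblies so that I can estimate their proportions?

Your measurement requires the parts of a complex to stay together while you sort it by size. Separation conditions can break weak contacts, and afterwards a broken complex looks like one that never formed.

Yeast biochemists meet a similar pattern when they isolate the export receptor Crm1. A buffer that serves well for other proteins can yield the receptor without the ribosome precursors it really carries, although nobody knows which ingredient matters.

For you, the contact at risk joins F1 to the membrane sector, Fo. Coomassie G-250, which supplies the charge in the customary blue-native gel, can itself break that contact. I can only suspect that it will in your fly extracts, but if old muscle were more susceptible, you would report an assembly defect created during the run.

Make high-resolution clear-native PAGE your primary method. Match the DDM-to-protein ratio between ages, load 5–10 µg with glycerol and Ponceau S, and run a 3–12% gel at 4°C. Put 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer, and leave out Coomassie entirely. Young, healthy muscle should show little free F1. To learn whether the fly enzyme is sensitive, run one extract of each age by both methods, and treat F1 seen only with dye as a likely artefact.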